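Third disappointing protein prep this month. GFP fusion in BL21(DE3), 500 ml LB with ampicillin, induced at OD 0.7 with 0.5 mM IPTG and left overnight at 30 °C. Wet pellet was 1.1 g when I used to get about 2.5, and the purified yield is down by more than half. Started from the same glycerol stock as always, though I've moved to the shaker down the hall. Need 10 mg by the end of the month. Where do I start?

Start with the shaker. Your yield has fallen roughly in step with the pellet, which points to less growth, and poorer aeration or a wrong temperature would do that. Check the real temperature with a thermometer in a flask of water, and confirm that it shakes all night. Compare orbits too, since a smaller orbit aerates less at the same rpm. Use 500 ml in a 2 litre or larger baffled flask at 200 to 250 rpm, with a breathable cap.

The quickest test is to split one culture between the old and new shakers in matching flasks, then compare final OD, pellet weight and fluorescence per OD.

If both do badly, suspect the stock or plasmid loss, particularly if the pellets are pale. Retransform fresh BL21(DE3), use 100 µg/ml carbenicillin, and spin down and resuspend the starter to remove beta-lactamase. If the OD actually falls and the broth turns stringy or green after the cells are spun out, you have lysis, so try 0.1 mM IPTG at 20 °C, and test for phage if it persists.

For the deadline, retransform now and grow two to four flasks in Terrific Broth, which usually gives several times the biomass if well aerated. Divide 10 mg by your latest yield per flask to set a safe scale, and keep the protein from the weak preps to pool if it looks clean.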